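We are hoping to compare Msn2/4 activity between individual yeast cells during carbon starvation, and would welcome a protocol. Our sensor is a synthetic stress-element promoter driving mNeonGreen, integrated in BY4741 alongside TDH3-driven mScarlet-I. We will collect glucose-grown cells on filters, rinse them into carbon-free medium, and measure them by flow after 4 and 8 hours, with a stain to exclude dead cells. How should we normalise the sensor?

Constitutive expression tracks cell size, so forward scatter can stand in for a reference protein. You need that here because sudden carbon removal leaves mNeonGreen dim and inconsistent between cells, even when it is expressed constitutively. mScarlet-I withstands the shift, so green/red would fall and scatter even if Msn2/4 activity were identical everywhere.

Put mScarlet-I behind your stress elements in a strain without the red reference, and verify the rebuilt sensor with a familiar stimulus such as salt stress. Gate singlets and divide each cell's red fluorescence height by its forward-scatter height. Choose a dead-cell stain other than propidium iodide, which shares the red channel. This approach bypasses green entirely and has been put to use, although a direct accuracy test against the ratio is lacking.

Before the main run, filter and shift three cultures making both proteins from matching constitutive promoters. Return identically rinsed controls to glucose, and read everything before the shift and at your two time points. Red that no longer scales with size rules out both normalisations. As long as it still scales, go ahead with red/FSC-H.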